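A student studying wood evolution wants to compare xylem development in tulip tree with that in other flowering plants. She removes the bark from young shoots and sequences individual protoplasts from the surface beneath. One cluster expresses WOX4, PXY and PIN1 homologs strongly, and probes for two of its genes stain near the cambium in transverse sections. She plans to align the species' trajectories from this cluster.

Question 1. Why is her starting point uncertain despite the staining?

Answer. Most initials come away with the bark. Ray parenchyma, which expresses these genes in poplar, stays behind and extends through the youngest wood. An endpoint could therefore produce both observations, and starting there would invert its lineage.

Question 2. What should she do before aligning anything?

Answer. She should sequence microdissected rays, vessels and fibers, then compare every cluster with their complete transcriptomes. An identity requires both the best correlation and the greatest overlap of upregulated genes (adjusted P below 0.05, twofold or greater). Only then should she trace endpoint genes back to proposed ray and fusiform origins.

Question 3. Without references, may she assume that the cluster is rays?

Answer. No. Support comes mainly from poplar and is inconsistent between laboratories, so she must check tulip tree itself. Photosynthesis gene expression, together with staining that follows rays in tangential sections, would justify "putative ray parenchyma," with development running toward it. Ambiguous findings should leave identity and direction open.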